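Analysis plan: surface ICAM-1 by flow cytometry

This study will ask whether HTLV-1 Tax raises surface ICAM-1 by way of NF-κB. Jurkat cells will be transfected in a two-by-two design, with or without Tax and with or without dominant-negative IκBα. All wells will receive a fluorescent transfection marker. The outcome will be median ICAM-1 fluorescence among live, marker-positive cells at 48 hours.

Rationale. The four-arm comparison assumes that both Tax arms contain equal Tax. In transfected Jurkat cells, however, NF-κB stabilizes Tax, and dominant-negative IκBα reduces the protein even when its promoter is independent of NF-κB and its transcript barely moves. Equal marker fluorescence cannot exclude this. Confirmation with ACHP or M22 would be insufficient, since both also leave less Tax. Reports from different laboratories are mixed, so we will measure the effect locally.

Step 1. In each of three independent experiments, we will verify viability and confirm blockade with an NF-κB reporter. Induction will be ICAM-1 fluorescence in each Tax arm divided by that in its corresponding Tax-free arm.

Step 2. Part of each cytometry harvest will be blotted for Tax, quantified within the linear range and normalized to a loading control. If Tax is readily detected and unchanged, the four-arm analysis will stand.

Step 3. A reproducible decrease will not tell us why Tax fell or whether ICAM-1 was affected. It will trigger a comparison at equal Tax protein, an approach chosen on logic and not yet validated. Unblocked cells will receive twofold dilutions of Tax plasmid, made up to constant DNA with empty vector, alongside the blocked arm.

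Step 4. Intracellular staining will establish whether the compared cultures have similar proportions of Tax-positive cells, since a blot averages over the population.

Step 5. We will plot induction against measured Tax and locate the blocked arm on that graph.

Decision rules. A point well beneath the curve will count as support for a further contribution from NF-κB, without excluding cell stress. A point on the curve will be reported as explicable by reduced Tax. If the positive fractions differ widely, or the corresponding Tax level hardly raises ICAM-1, we will report that weaker signaling, reduced Tax or both could be responsible.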